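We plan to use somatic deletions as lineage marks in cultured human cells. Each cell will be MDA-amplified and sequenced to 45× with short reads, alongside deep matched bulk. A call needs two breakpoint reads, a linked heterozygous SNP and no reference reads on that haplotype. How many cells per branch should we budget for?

Inherited deletions posing as lineage marks are the obvious worry, but your bulk will remove them. My concern is the absolute pass mark, because real cases that fall just short get counted as absent. Antibody assays suffer similarly: requiring 50% inhibition scores a virus as resistant even when genuine neutralization levels off at 35%.

Your pass mark is perfect linkage. Cells carrying a mark will appear to lack it, blurring branches and inflating the number you seem to need.

Mismapping and mis-clipping disguise occasional deletion reads as reference, so your rule loses about 30% of true, phaseable deletions. Permit one such read on the deletion haplotype, with no deletion reads on the other. For each cell, fit candidate rate against read support as a constant plus decaying errors, and take the lowest threshold giving under 10% estimated false calls. Then measure recovery of phaseable germline deletions in a pilot, and budget from that, remembering that only about a quarter of the genome can be phased.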